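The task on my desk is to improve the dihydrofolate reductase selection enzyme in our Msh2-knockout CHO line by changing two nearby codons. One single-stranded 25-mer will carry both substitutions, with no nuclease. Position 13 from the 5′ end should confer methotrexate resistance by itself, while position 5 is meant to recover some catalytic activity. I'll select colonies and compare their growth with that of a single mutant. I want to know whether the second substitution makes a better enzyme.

Methotrexate will let the single mutant through, so I can't assume my colonies carry both codons. In repair-deficient mouse embryonic stem cells, a position 5 change reaches only about a tenth of selected colonies, because the oligo is cut internally on its 3′ side. If CHO does likewise, I could end up comparing single mutants with single mutants and dismissing a useful substitution.

My first thought would be to cap the 5′ end, but the cut is beyond a cap's reach. Terminal phosphorothioates don't improve retention, and a terminal acridine or locked nucleic acid (LNA) adds colonies while hardly shifting the proportion with both changes.

The protection belongs immediately 3′ of the outer change. I'll order phosphorothioates at linkages 5–6, 6–7 and 7–8, with position 13 as an LNA. In the mouse cells, that makes about nine tenths of selected colonies double mutants. Sliding the block to positions 8 through 11 drops it to about half, so I'll proofread the order. I'll also stay in the knockout line, as working mismatch repair would add another obstacle that these linkages might not overcome.

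A hamster cell and a different gene are enough of a leap that I should measure the benefit. I'll order a second oligo, identical except for an ordinary backbone, and transfect the two side by side. After selection I'll count colonies per cell plated and sequence about 20 from each across both codons. That gives me the double-mutant share and, multiplied by the colony yield, the number I can actually recover. The share could climb without that number climbing.

If the plain oligo already keeps position 5, I'll carry on with it. If the protected oligo clearly raises the share and provides enough clones, I'll use that. Only sequence-confirmed double mutants will go into the growth comparison, with the confirmed single mutants as controls.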